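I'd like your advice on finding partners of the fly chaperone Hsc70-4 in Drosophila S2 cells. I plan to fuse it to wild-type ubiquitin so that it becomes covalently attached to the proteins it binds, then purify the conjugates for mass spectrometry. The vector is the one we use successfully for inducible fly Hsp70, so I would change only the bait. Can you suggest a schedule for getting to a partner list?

Put a small pilot ahead of the mass spectrometry, because success with Hsp70 does not validate the new fusion. In human U2OS cells, an HSC70 trap with wild-type ubiquitin finds almost no significant partners, although the closely related HSP70 works. Changing ubiquitin's lysine 48 to arginine (K48R) gives HSC70 hundreds or more. If that loss comes from chains growing on lysine 48 and sending the conjugates to the proteasome, something similar could happen in fly cells.

Start by cloning Hsc70-4 with K48R ubiquitin, and make your planned wild-type version alongside it. Give each a matching control that lacks ubiquitin's last two glycines (ΔGG) and so cannot conjugate. The control for the mutant must also carry K48R.

Next, express all four in parallel in S2 cells. Blot for the amount of bait and the ladder of conjugates, then purify on a small scale and probe for known partners. The wild-type fusion qualifies only if its enrichment over its own control roughly matches the mutant's. Order the K48R pair first, and book the instrument once the pilot shows capture.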